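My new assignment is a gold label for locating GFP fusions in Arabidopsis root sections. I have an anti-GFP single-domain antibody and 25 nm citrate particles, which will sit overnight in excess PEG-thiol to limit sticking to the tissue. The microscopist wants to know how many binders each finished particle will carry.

What will hold my protein on? Early addition, spare surface, and native cysteines are no guarantee, since that much thiol followed by washing can leave adsorbed antibody undetectable.

I will install a sulfur-ended PEG arm beforehand, using twenty equivalents of orthopyridyl disulfide-PEG-succinimidyl valerate overnight in the cold at pH 8.6. Offering fifty modified binders per particle before backfilling should leave roughly twenty-five.

Experience elsewhere is uneven, so I will prepare an unmodified version too. Before quoting a number, I will strip both with DTT and hot SDS and quantify the bands against standards.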